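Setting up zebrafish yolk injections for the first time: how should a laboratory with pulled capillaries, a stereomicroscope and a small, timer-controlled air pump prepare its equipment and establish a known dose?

Calibrate each needle by measuring drops in mineral oil, since pressure and time alone don't define a dose.

Clamp the holder in a micromanipulator and check for air leaks. Backfill with 3 µL of centrifuged solution containing 0.05% phenol red, then break the tip to 5 to 10 µm with forceps. With a timed valve, start near 15 psi and 50 ms, adding slight back pressure if available. If the timer switches the pump motor, try full pressure and shorten the pulse, since weak drive overcomes surface tension erratically. Tips this fine may behave differently, so test lower pressures too.

Pulse into oil on a stage micrometer, adjusting the time until five drops consistently measure 125 µm across, or 1 nL. At 100 ng/µL, that delivers 100 pg. Recheck every 50 embryos and after any clog.

Line up one- to four-cell embryos in agarose grooves or against a slide, and inject just beneath the cells. Practise with dye first, keeping uninjected siblings to compare survival.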